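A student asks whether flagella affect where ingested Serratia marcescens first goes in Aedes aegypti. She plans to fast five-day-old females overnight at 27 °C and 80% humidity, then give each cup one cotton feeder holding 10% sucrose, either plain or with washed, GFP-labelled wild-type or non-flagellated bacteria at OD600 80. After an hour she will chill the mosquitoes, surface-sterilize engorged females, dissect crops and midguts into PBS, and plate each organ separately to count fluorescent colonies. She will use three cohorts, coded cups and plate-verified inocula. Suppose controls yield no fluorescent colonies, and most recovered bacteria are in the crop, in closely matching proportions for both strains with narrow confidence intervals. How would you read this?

Mosquitoes direct sugar meals mainly to the crop and blood meals to the midgut, using their own pumps and valves. Bacteria suspended in sucrose should travel with that flow, so finding most in the crop makes physiological sense. This would be a difficulty if she were studying midgut colonisation, but she is asking where ingested cells first go, and she samples both destinations.

Could the method have hidden a difference? The strains might be eaten in different amounts or plate with different efficiency, but the inocula are verified, and proportions within each mosquito largely cancel both effects. An hour allows some transfer from crop to midgut but little growth, so the counts should remain close to the initial distribution. Selective killing would have to offset a routing difference almost exactly to produce such close agreement. Surface sterilisation limits external carryover, and the negative controls argue against resident bacteria being counted as fluorescent colonies.

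Crops can tear during dissection, but substantial leakage would tend to lower and scatter their counts, which fits poorly with consistently high crop proportions. The dense, washed suspension may also support little swimming even in the wild type. That limits what she can say about motility under other conditions, although swimming at roughly tens of micrometres per second would hardly compete with the flow of swallowing anyway. Finally, a large crop share leaves little room to detect a further increase, but ample room to detect diversion to the midgut.

I would go ahead as planned and read the result as showing that, at this dose in a sugar meal, both strains go mainly to the crop, with any flagellar effect at one hour confined to the narrow range her intervals allow. I am fairly confident in that reading, which is consistent with passive carriage. The remaining risk lies in extending it to blood meals, later movement or persistence, which this experiment does not test.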